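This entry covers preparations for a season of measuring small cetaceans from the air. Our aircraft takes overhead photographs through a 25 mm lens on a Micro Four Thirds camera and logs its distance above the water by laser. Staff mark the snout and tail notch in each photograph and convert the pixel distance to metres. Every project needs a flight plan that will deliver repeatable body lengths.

1. Start at 45 m. Effective height error can be several times the laser's rating and matters proportionally more when low, so expect straight animals to measure two to three times more precisely than at 16 m.

2. Photograph known-length floats at several heights in separate hovers, because that ratio has limited support.

3. Calibrate the lens, correct airframe-mounted lasers for tilt and smooth spurious readings, because scale errors pass directly into length.

4. Calculate each height's mean relative error and its standard deviation, CV, to separate bias from scatter. Mark images repeatedly to obtain the pixel error k.

5. Fit CV² = (s/H)² + (kpH/(fL))² + c², using height H, recording-mode pixel pitch p, focal length f and body length L in metres. Estimate height error s and constant variation c, because assuming the rating puts you too low.

6. Fly near √(Lfs/(kp)), within permitted and tested heights, to balance height and marking errors.

7. Verify bias, spread and landmark visibility on fresh flights, since arched, surfacing animals may benefit less.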